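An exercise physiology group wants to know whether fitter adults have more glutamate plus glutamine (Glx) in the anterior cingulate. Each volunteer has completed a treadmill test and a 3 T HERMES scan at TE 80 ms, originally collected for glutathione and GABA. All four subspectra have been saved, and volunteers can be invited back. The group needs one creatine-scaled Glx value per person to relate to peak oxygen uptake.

Start with how the spectra are formed. Let A edit both targets, B only GABA, C only glutathione and D neither. Then SUM = A + B + C + D, and the GABA difference spectrum is DIFF = A + B − C − D. Both contain every transient, so SUM has no advantage in transient count.

DIFF retains co-edited Glx while cancelling unedited signals. SUM leaves weakened long-TE Glx among overlapping signals, which might make fitting sensitive to linewidth. That explanation is plausible but untested.

Now model an estimate as y = a + bG + cL + e, where G is true Glx, L is linewidth and e is error. If these are independent, the coefficient of variation is

CV = √[b²Var(G) + c²Var(L) + Var(e)] / mean(y).

Linewidth dependence, fitting error and a low mean all raise CV without adding biology. In the adult cingulate, expect around 20–25% for SUM, 10–17% for DIFF and under 10% for short-TE PRESS.

The linewidth and error terms also shuffle people's order, and neither HERMES estimate reliably follows the PRESS ranking. Multiplying y by a positive constant scales its SD and mean equally, leaving CV, ranks and the correlation with fitness unchanged. The procedure follows.

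1. Acquire same-voxel short-TE PRESS as the primary measure, ideally alongside repeat HERMES.
2. Otherwise, prespecify DIFF as exploratory and SUM as a sensitivity analysis, without pooling them. A smaller CV does not establish accuracy.
3. With fitness scores hidden, calculate CVs and linewidth correlations by scanner. Inspect frequency drift, which changes co-editing.
4. With paired data, calculate a consistency intraclass correlation and a linewidth-controlled Spearman correlation. Regress percentage differences on pair means to detect proportional bias. Require consistency above about 0.75 for substitution.
5. Adjust the fitness regression for linewidth and scanner.

The algebra does not fix the size of each term, and evidence across laboratories is mixed, so use steps 3 and 4 to test your own pipeline.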